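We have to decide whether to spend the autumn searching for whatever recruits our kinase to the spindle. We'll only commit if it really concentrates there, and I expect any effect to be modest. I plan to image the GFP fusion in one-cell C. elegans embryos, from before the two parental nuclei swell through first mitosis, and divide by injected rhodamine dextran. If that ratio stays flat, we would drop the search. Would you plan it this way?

Above all, make the denominator the embryo's own green intensity before the nuclei swell. Dextran builds up in the spindle region of early worm embryos of this species after the nuclear envelopes break down. Dividing by it shrinks enrichment, so a flat ratio could cost you a worthwhile project.

Correct the movies for background and bleaching, then take your baseline from three 13.6 µm diameter circles in an early frame. Follow mean spindle intensity, excluding bright poles with 4.09 µm diameter masks, and divide by the baseline.

Next, record embryos carrying GFP alone. Their highest spindle-to-cytoplasm ratio, 2–3.5 minutes after breakdown, is the benchmark for your kinase's spindle-to-cytoplasm ratio in its brightest frame.

Should you still want an injected standard, accept it only if it levels off near one alongside a free fluorescent protein of another colour. Start with polyethylene glycol, which has yet to earn that role.

Commit to the search if the kinase reproducibly rises above its early baseline and beats the GFP benchmark.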